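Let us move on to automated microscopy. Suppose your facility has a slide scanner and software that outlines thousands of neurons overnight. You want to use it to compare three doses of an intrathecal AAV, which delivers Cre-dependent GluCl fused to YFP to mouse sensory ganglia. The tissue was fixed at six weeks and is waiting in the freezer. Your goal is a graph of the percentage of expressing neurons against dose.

The words that should catch your attention are "fused to YFP". A tag attached to a membrane channel may build up much less than free fluorescent protein. Even with an antibody, expressing neurons can overlap with background. Your software will still return a number, but scanning more cells will not remove that overlap, and your dose curve may largely reflect where you put the threshold.

So give the scanner a different signal. Use amplified in situ hybridisation, such as RNAscope, against the tag's mRNA, which does not require protein to accumulate. Run a negative-control probe on companion sections, costain the neurons, and scan everything at one exposure. Tell the software to accept neurons brighter than the control mean plus two standard deviations, then divide by all neurons outlined. Put Cre-negative mice injected at each dose through the same pipeline to measure leak.

How many cells would antibodies miss? We do not know, as the warning rests on qualitative experience. Before trusting them, look for cleanly separated positives and agreement with hybridisation on adjacent sections.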